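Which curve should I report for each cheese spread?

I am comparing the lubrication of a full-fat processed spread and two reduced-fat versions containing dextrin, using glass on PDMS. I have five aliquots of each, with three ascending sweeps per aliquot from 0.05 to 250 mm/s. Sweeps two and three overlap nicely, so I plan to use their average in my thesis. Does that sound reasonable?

Report the mean of the five first sweeps, with their standard deviation at each speed. Those are your closest measurements of the intact spread.

Sliding appears to break the emulsion and leave a lasting fat film, so two and three may overlap simply because both ran on that film. The resulting drop in friction depends on the recipe. Your full-fat spread could lose more than the dextrin versions, distorting the very comparison you want.

Average sweeps two and three separately and present them as evidence about shear stability. For each aliquot, calculate (μ₁ − μ₃)/μ₁ from the low-speed friction peaks of sweeps one and three. A small fall, an unchanged peak width and no local dip in the raw first sweep suggest a stable emulsion. Past a dip, even sweep one may describe altered material.

The film explanation is inferred from curve shapes. To check for ordinary running-in, repeat the protocol with a stable Newtonian oil on fresh pins. If it drifts similarly, condition and clean the pins before loading cheese.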